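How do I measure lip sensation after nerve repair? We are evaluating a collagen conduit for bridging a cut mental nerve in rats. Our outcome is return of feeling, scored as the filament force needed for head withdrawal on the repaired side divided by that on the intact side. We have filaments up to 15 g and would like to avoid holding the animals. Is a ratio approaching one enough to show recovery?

No, because that ratio can reach one without any feeling returning.

To reach the lip without restraint, give the rats about 12 days of practice at rearing and eating a sweet biscuit steadily from your hand. The catch is that even normal skin then needs something like 16–32 g to trigger withdrawal. With your kit, a numb lip and a healthy lip could both score 15 g. Get filaments up to 40 g, verify that three presurgical baselines fit the range, and flag any side that never responds. Start from 8 g, reduce the force after a flinch, increase it otherwise, and apply Dixon's calculation to six responses around threshold.

Your denominator may move too. Intact-side thresholds can roughly double in the weeks after constriction. In pain work that resembles hypersensitivity, and in yours it would resemble healing. Support is thin and doesn't cover conduits, so include shams, standardise fasting and rewards, and plot the sides separately. Recovery means that the repaired side itself returns towards its baseline and sham values.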